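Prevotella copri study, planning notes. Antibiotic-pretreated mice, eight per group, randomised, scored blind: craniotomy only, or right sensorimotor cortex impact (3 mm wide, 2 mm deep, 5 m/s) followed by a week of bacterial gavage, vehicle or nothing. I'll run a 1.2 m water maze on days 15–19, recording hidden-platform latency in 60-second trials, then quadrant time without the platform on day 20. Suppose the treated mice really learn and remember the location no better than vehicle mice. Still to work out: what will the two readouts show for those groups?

Your latency measure is essentially the distance swum divided by speed, plus any time spent floating. With a sensorimotor lesion, it is fair to ask whether better motor recovery could bring treated mice to the platform sooner without better memory. As a rough illustration, cutting a 40-second latency to 30 seconds over the same path requires swimming a third faster. Vehicle mice would need a substantial persistent swimming deficit, which the bacteria would then have to largely remove. Unilateral cortical impact can leave lasting faults in grip and foot placement, but swimming depends much less on fine cortical control and has usually recovered well by two weeks. A residual speed difference of 5% would shift latency by only about two seconds, well within the scatter for eight mice.

Treatment could also change wall-hugging or floating, which would affect how often mice meet the platform by chance. That would need a marked behavioural difference between groups with the same injury and gavage handling, a week after dosing ends, and nothing here gives you reason to expect one. Speed, path length and time near the wall from your tracks will show either effect. Quadrant time is less sensitive to speed anyway, because it reflects where a mouse searches. A mouse with no memory of the location averages about 25% in the target quadrant however fast it swims.

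If learning and memory really are equal, you should expect both readouts to show no meaningful difference between treated and vehicle mice. Their latency curves should overlap across days 15–19, probably falling more slowly than the craniotomy-only curve. On day 20 they should spend similar time in the target quadrant, probably closer to chance than the shams and much like the untreated injured mice.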